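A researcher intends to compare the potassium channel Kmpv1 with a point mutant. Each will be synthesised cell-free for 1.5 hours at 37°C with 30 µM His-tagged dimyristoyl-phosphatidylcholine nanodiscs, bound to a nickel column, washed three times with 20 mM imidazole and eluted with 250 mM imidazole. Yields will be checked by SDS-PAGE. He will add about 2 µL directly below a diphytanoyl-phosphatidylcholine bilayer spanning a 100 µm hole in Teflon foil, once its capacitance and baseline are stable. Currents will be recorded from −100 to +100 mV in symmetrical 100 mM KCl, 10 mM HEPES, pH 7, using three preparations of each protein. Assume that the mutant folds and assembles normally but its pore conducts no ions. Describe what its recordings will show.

A pore that conducts no ions contributes no current, so any signal must come from something else in the addition. The baseline is recorded before the bilayer meets nanodiscs, imidazole or residual extract, and subtracting it would not cancel their effects. Comparison with the wild type would not fully cancel them either, since stray insertions occur randomly.

The most relevant possibility is a contaminating channel from the expression extract. A single bacterial porin can give a visible current while being far below detection by SDS-PAGE. However, it would have to survive extract clarification, accompany the nanodiscs through nickel binding and three washes, and then insert in working form. The tag is on the disc, so purification does not strictly exclude passengers, but pre-existing membrane proteins do not readily transfer into discs without detergent. An occasional event is possible, whereas consistent activity across three preparations is unlikely.

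The discs and elution buffer could also disturb the membrane. Dimyristoyl-phosphatidylcholine can form transient defects near its phase transition, which is close to room temperature, but the little transferred would be diluted into a stable, fluid diphytanoyl bilayer. Imidazole falls to roughly 0.5 mM in a 1 mL chamber and does not form pores. Neither should produce sustained conductance.

The mutant recordings should therefore look like those of the bare bilayer: flat traces near zero current from −100 to +100 mV, with ordinary noise, brief capacitive transients at voltage changes and a small linear leak, roughly a picoampere or less at the extremes for a good membrane. There should be no reproducible opening and closing steps, whereas the wild type should give potassium currents reversing near 0 mV. Silence alone would look the same as failed insertion, so reliable wild-type activity under matched conditions is what makes the result informative.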